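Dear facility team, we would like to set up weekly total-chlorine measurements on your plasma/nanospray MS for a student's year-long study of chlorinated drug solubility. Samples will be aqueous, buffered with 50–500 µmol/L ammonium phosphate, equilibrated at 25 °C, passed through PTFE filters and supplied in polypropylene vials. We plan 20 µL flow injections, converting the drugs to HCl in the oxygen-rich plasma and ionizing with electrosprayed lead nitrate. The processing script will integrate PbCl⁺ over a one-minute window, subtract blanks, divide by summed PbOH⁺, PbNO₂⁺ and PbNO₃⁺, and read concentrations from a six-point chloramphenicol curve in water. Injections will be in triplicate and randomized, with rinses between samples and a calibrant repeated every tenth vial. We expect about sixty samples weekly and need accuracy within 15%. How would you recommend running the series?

Your standards and samples differ in one obvious ingredient, so I will start with what the buffer becomes in the plasma. The ammonium should be fairly harmless, but phosphate can emerge as phosphoric acid, which binds lead ions strongly. It could consume the reagent ions and divert lead away from PbCl⁺. Even 50 to 500 µmol/L may greatly exceed the concentration of a poorly soluble drug, and chloramphenicol in water would experience none of this competition.

Would the normalization compensate? It might if PbCl⁺ and the three reference ions fell proportionally, but they have different reactivities, and lead phosphate ions are absent from the denominator. The ratio could therefore shift with buffer strength and resemble a solubility effect. Phosphoric acid can also linger on transfer surfaces, affecting later injections. Blank subtraction cannot correct a change in sensitivity, and a water calibrant could look acceptable after rinsing while buffered samples remain biased.

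Using chloramphenicol for other drugs seems reasonable, provided conversion to HCl is complete and you account for chlorine atoms per molecule. Buffer blanks should cover background chloride, and I am assuming the drugs are not hydrochloride salts. Neither PTFE nor polypropylene should contribute appreciable chlorine. They can, however, adsorb hydrophobic drugs from water, and a small loss matters when little dissolves. That loss would occur before injection, where no instrument check could reveal it.

I would run the series with two precautions. First, bring samples, blanks and calibrants to one phosphate concentration, diluting or supplementing after filtration, and confirm before starting that known drug solutions stay within 15% over a full-length sequence. Second, pass a known, subsaturated solution of each drug through the filter and vial, establishing how much initial filtrate to discard and whether storage loses material. I am fairly confident that phosphate is the main risk, although its size needs measuring, while adsorption will depend on the drug. With those checks passed, I would keep your injection schedule as proposed.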